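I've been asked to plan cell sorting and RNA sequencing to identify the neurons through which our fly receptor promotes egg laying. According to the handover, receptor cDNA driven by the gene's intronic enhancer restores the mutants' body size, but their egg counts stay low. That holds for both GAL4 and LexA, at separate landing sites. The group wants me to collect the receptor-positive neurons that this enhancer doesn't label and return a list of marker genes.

I could be discarding the very neurons we want. Both drivers contain the same piece of the receptor gene, which might itself suppress laying and conceal a rescue. Normal body size doesn't exclude that. Before sorting, I'll count eggs from receptor-normal females carrying each driver without an effector, at the rescue copy number, against matched driverless females. Then I'll redo the rescue without that fragment, using an unrelated enhancer that covers the same neurons and is harmless alone. If laying recovers, I should collect that driver's receptor-positive cells instead.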